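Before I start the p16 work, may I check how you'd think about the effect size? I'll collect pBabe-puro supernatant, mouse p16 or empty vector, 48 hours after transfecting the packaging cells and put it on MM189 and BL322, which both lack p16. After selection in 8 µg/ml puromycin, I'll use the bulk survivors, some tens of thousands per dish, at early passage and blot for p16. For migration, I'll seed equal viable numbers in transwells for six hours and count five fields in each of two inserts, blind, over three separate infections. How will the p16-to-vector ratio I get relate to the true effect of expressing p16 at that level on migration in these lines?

Your two populations go through the same infection and selection, so I'd look for anything besides p16 that could separate them. Retroviral integration can disrupt or activate a motility gene, but each dish pools tens of thousands of survivors with different insertion sites. A rare insertion would need to take over much of the culture to shift the average, which is implausible at early passage. The vector control carries insertions too.

A more relevant possibility is that p16 slows growth where Rb is functional, favoring cells that express little of it or escape its action. Over prolonged culture, that could shrink the effect. Puromycin wouldn't fully prevent this, since resistance is driven by a separate promoter. However, early passage gives rare escapers little time to dominate, and you are asking about the expression level actually present. Blotting the same passage you assay ties the result to that level.

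Slower proliferation could also lower the number of cells counted under the membrane. With equal viable inputs and only six hours, though, even complete arrest against a roughly 24-hour doubling time would produce only about a 16% deficit. Partial slowing in freshly replated cells should contribute much less, which matters only if the migration effect is very small.

I'd expect your p16-to-vector ratio to be a fair estimate of the true effect at that expression level in each line, without substantial systematic inflation or dilution. Most of the discrepancy should be ordinary variation among fields, inserts and infections, so report each line's ratio with its uncertainty across the three infections.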